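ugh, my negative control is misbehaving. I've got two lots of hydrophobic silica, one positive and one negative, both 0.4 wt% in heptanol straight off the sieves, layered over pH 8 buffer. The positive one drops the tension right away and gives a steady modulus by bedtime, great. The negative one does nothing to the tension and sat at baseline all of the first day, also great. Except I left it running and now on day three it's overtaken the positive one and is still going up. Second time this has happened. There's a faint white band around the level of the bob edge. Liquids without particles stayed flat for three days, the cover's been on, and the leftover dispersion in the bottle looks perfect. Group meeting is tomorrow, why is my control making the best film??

My best bet is that your negative silica is slowly flocculating and settling onto the interface, even though the negatively charged interface repels it. Dry heptanol takes up several percent water from the buffer, which can destabilize the particles while the bottle stays dry and perfect. The bob can't tell sediment from an adsorbed film, so sediment bridging the bob and wall would explain the white band and an ever-rising modulus without a tension drop.

Less likely, the particles are adsorbing slowly against electrostatic repulsion, which needn't change the tension much. Mutual dissolution could also be shifting the interface and leaving a particle collar on the bob.

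- Tonight, stand dispersions in dry, partly wet and buffer-saturated heptanol, plus dry dispersion over buffer, matching the cell's material and oil depth. Flocs or sediment in the wet heptanol support settling, though a clear vial overnight won't exclude it, so watch for three days. Include the positive lot, which may settle too.
- Photograph the band, then gently pipette near it. Loose material that lifts off suggests sediment, a wrinkling skin suggests a real film, and a stuck ring suggests a collar.
- Next run, start with dry heptanol again and recheck the interface height at the end. Presaturating exposes the silica to water from the start and may speed settling, so a rise that survives it wouldn't prove adsorption. If the silica flocculates in wet heptanol, try 0.1 wt% or limit comparisons to the period before sediment appears, probably the first day.

For tomorrow, show both full curves, the tensions and the flat blank. The control holds over the period when the positive lot forms its film, and the late rise is reproducible, particle dependent and probably sediment, with no evidence of spontaneous adsorption.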